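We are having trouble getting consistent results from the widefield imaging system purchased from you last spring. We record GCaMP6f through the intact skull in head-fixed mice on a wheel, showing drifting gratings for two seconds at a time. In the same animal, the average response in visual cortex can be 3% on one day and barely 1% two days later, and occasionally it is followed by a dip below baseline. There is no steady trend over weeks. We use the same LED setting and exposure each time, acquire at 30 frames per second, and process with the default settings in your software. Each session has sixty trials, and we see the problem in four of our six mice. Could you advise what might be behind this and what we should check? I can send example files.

The likeliest cause is day-to-day variation in running and arousal, compounded by hemodynamic contamination. Locomotion can double visual responses in mouse V1, so a different share of running trials could explain much of your range. Meanwhile, increased blood volume absorbs both excitation and emitted light, which reduces the response and produces a delayed dip.

I would check the following in order, using one strong and one weak session from the same mouse.

1. Split the trials into running and stationary groups. If the sessions agree once matched for speed, behavior is the explanation. Habituate the mice, image at a consistent time of day, and compare matched trials. Pupil size helps reveal drowsiness in stationary animals.

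2. Compare the first 500 ms of the response with the later portion. Similar onsets that diverge after about a second, especially over vessels, point to hemodynamics. Confirm that correction is enabled in your processing and that you are acquiring a reference channel, either 405 nm excitation or green reflectance. Without one, measure the early window. In either case, set aside trials in which running begins near the stimulus, because through intact skull this can cause a fast, non-neural brightening that 405 nm correction may miss.

3. Check the baseline. Use the second before each stimulus and allow 8 to 10 seconds between trials, so that the previous response has cleared. Turn off any global signal regression for this comparison.

4. Compare the raw images. Changes in brightness or vessel sharpness suggest a problem with focus, the skull surface or stray light. Clean the window, subtract a dark frame, and run the gratings with the LED off to reveal monitor light leaking in.

5. Check the eye and screen. Keep their relative position fixed, look for squinting or clouding, and place your analysis region using a retinotopic map.

If none of these explains it, image a fluorescent slide for a full session on several days to test the instrument's stability. Please do send those two sessions, including raw frames, stimulus times, processing settings and any wheel data.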